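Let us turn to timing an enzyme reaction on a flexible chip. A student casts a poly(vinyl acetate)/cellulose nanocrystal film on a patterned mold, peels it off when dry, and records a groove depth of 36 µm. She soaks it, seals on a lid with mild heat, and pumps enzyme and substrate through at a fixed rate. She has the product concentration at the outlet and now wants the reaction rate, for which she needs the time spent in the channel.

That time is cross-sectional area times length, divided by flow rate. But which area? Soaking and bonding leave an unpressed channel only a quarter to half as deep, so using 36 µm overstates the time, and understates the rate, roughly two- to fourfold. She should make another chip, pressing the dry film at 90 °C for one hour while it is still on its mold, which helps the shape survive sealing. Then she should cut a bonded spare and measure the area there. For an implant, she would also keep the width near 50 µm, since wider roofs can collapse.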